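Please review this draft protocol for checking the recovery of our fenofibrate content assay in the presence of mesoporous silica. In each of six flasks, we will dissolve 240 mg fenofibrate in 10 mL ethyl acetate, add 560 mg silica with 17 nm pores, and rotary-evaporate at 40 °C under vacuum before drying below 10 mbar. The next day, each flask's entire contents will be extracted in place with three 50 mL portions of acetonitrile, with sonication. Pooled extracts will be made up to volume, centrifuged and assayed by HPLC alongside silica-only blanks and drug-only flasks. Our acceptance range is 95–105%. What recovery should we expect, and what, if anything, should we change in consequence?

Each flask starts with 240 mg of fenofibrate, or 30% of the final solids. As the ethyl acetate evaporates, some drug will enter the pores, some may stay on the particle surfaces, and some will coat the glass. That distribution would matter if powder were scraped out and sampled, but extracting the entire contents in place collects all three fractions.

Drug could leave the flask during drying, either as vapour or on entrained silica. Fenofibrate is effectively involatile at 40 °C, even below 10 mbar. Fine silica can bump or blow into the vapour duct, but a 5% loss would require about 40 mg of loaded powder, an amount that should be conspicuous in the trap. The usual gradual evacuation and venting deal with this. Chemical loss is also unlikely, since this hindered ester should tolerate a mild evaporation and a night on dry silica.

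During extraction, the drug could remain trapped or adsorbed. However, 17 nm pores are roughly ten times the length of the molecule, and fenofibrate is neutral, with no basic group to bind strongly to silanols. Acetonitrile competes well for the surface and readily dissolves the 4.8 mg/mL required even if everything enters the first portion. If as much as 5 mL stayed behind at each decanting, three extractions would leave only about 0.1% in that liquid.

Any silica carried into the volumetric flask displaces solvent, but its skeletal volume is only about 0.25 mL, giving a positive bias near 0.1% in 200 mL. The liquid in the centrifuged pellet has essentially the same concentration as the supernatant, so discarding it changes nothing. The blanks will reveal interference from the silica, and the drug-only flasks will reveal dilution or calibration errors.

Recovery should therefore be close to 100%, probably within about two percentage points given ordinary analytical error. There is little risk of falling outside 95–105%, and the protocol can go ahead as written.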